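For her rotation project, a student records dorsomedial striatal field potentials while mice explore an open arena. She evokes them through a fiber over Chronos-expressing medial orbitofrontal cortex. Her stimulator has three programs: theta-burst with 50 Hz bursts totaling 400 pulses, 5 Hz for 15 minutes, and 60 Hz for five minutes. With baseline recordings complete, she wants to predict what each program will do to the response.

**1. The usual approach is to apply slice rules, but these hold in only some awake preparations. What should she predict instead?**

She should expect little change from theta-burst or 5 Hz in this pathway, and pronounced depression from the 60 Hz program. Simply reversing the slice predictions for the first two would also mislead her.

**2. Why might 50 Hz bursts and continuous 60 Hz act so differently?**

The continuous program delivers 18,000 pulses, which is 45 times as many, and it has no pauses. Dose, pattern, or both could matter. Similar pulse frequencies therefore give no grounds for expecting similar effects.

**3. How should she check her predictions, given that the evidence is narrow and varies among labs?**

She should run each program in a separate group, alongside time-matched mice receiving test pulses alone. After recording for 30 minutes before and after induction, she should convert amplitudes to percentages of baseline and average within animals. Each effect is that group's change minus the control change, reported with a confidence interval. Reliable spiking and depression after 60 Hz would make the other programs' null results more credible.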